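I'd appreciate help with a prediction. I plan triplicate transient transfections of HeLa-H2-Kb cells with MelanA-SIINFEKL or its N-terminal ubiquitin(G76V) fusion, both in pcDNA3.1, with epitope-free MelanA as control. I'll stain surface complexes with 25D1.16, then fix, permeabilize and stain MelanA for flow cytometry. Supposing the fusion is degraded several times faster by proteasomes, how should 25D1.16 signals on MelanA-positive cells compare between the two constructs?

I start from what 25D1.16 binds, which is surface Kb loaded with SIINFEKL. It reports peptide supply, while epitope-free MelanA shows the background. If the fusion added no peptide, the two constructs should look similar at equal synthesis.

Could faster degradation leave supply unchanged? It could if both proteins reached steady state and ended up entirely in proteasomes. But ordinary MelanA is membrane-bound and largely leaves through endosomal and lysosomal routes, so the fusion should divert more of it into class I processing.

Unequal mRNA could also shift the signal, but with the same vector and promoter, I doubt the difference would rival a severalfold change in proteasomal turnover.

The gate deserves more attention. An unstable protein needs more synthesis to stain positive, so gating selects stronger expressers of the fusion and may exaggerate its advantage. A co-expressed, independent transfection marker would give a fairer magnitude.

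I expect higher 25D1.16 staining with the ubiquitin fusion, despite weaker MelanA staining, with both constructs above the epitope-free control. The increase need not match the degradation ratio, because peptide loading and Kb supply can become limiting.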